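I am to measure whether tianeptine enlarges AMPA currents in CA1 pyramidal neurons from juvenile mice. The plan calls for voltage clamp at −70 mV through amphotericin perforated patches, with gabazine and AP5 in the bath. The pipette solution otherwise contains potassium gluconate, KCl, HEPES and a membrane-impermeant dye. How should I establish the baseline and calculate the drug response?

My first thought is that this recipe has no spermine. In whole-cell recordings from these neurons, that omission lets EPSCs grow for about ten minutes and hides enhancement by tianeptine. But the spermine has to escape into the pipette for that to happen. I will be recording through amphotericin pores, which leave native polyamines in the cell, so the recipe can stay as written.

I'll wait for access resistance to settle, set the stimulus to give about a fifth of the maximal response, and evoke a current every ten seconds in a pathway I haven't potentiated. After ten stable minutes I'll add tianeptine. For each cell, I'll divide the mean amplitude in drug by the mean over the last five minutes of baseline. Dye in the soma will mean the patch has ruptured, and I'll exclude that cell.

Since findings on opioid enhancement vary among labs, I'll check the effect in our slices against interleaved vehicle recordings. I'm going ahead with the ordinary perforated-patch solution.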